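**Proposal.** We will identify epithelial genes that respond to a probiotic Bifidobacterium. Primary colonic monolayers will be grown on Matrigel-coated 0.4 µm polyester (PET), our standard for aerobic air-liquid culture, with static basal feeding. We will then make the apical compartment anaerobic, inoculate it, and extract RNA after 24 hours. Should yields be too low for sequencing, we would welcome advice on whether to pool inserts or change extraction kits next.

**Review.** Both fallbacks assume that a support proven in one atmosphere will serve in another. Testing without the stresses of real use tends to conceal whatever matters only under those stresses. An antifungal that blocks unsaturated fatty acid synthesis can seem useless against Cryptococcus in air yet inhibit it at tissue levels of carbon dioxide, possibly because the fungal membrane changes.

Here, aerobic success conceals the cells' dependence on their support. On this membrane, anaerobic culture produces damaged patches, and a day with even probiotic bacteria can kill or detach most cells. Pooling would collect injured survivors, whose distress could be reported as a probiotic response.

I would change the support first, to 8 µm PET bearing a roughly 5 µm collagen I film. Bare large pores prevent confluence, and why the film helps is unproven. Treat the PET with plasma for five minutes, 5% aminopropyltriethoxysilane for an hour and, after washing, 1% glutaraldehyde for 30 minutes. Air-dry, gel neutralised 1 mg/mL collagen on it, dry at 40 °C for at least five hours, and rinse before adding Matrigel. Include bacteria-free controls on the same composite, which itself raises baseline IL-8.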